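Dear colleague,

It is easy to write off a guide RNA that performs badly with a Cas9 that cuts both DNA strands. Yet it may work well in a pair with enzymes that nick one strand each, possibly because nicking needs less of the cutting machinery.

It is equally easy to decide that yeast haven't rebuilt a broken nutritional gene when they fail to grow without the nutrient. Sequencing can reveal a correct repair, with the growth failure unexplained. Each test asks for something beyond the event of interest.

That brings me to your proposal.

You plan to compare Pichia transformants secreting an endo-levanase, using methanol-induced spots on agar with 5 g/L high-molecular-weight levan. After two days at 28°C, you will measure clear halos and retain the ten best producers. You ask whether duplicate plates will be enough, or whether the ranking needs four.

Here too, success is recognised through a further outcome, and candidates that miss it can do so in every replicate. Levan cleavage is your nick or repaired gene, and transparency your double cut or growth. Four plates might consistently reject a useful producer.

I have a specific reason to suspect this. Endo-levanase from expressing E. coli turns levan agar cloudier over a wide halo, although concentrated purified enzyme clears the middle of its zone. A secreting yeast grown for longer may look different.

Run one pilot with an empty-vector strain, treating turbid and clear zones as candidates. Melt zone, distant and control plugs at 100°C and check 0.5 µL by thin-layer chromatography for zone-specific oligosaccharide ladders. Fix your scoring rule from that, then spend your replicates on ranking confirmed producers by initial reducing-sugar release.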